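A microbiologist would naturally assume that more biofilm on the floor of a well means clearly more stain in the total. But the total includes a ring at the air surface. If that ring supplies nine tenths of the signal, tripling the floor's film raises the reading by only a fifth.

Perception researchers pay for such pooling in participants. A wrong-sided rubber hand reduces the illusion of owning an extra hand, while touch still seems duplicated. Averaging both ratings shrinks the effect, so an otherwise adequate experiment can miss it. In both fields, an unresponsive component weakens the signal.

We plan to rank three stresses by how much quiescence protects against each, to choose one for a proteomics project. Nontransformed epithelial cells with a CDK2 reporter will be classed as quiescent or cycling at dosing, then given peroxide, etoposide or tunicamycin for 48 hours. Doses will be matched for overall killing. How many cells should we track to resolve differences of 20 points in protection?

A sample-size calculation presumes that the measured contrast contains the whole effect. If one group is a mixture, it contains only a portion. Stress moves cycling cells into quiescence, and these better survivors act like the ring, obscuring deaths among cells that continue. The converting share also varies with the stress. Given fully protected converters, the same 50-point benefit appears as 40 points at 20% conversion and 10 points at 80%. More cells would only make a false ranking more precise.

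Groups fixed at dosing therefore cannot set the sample size. Run a pilot that reads CDK2 every 12 minutes throughout each exposure, and divide lineages into already quiescent, converting and persistently cycling. Power the comparison on those classes. At 80% conversion, obtaining 100 persistent lineages takes about 500 initially cycling cells. Reserve wells for p21 knockouts under each stress and vehicle, to check that cells without spontaneous quiescence show the predicted extra deaths.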